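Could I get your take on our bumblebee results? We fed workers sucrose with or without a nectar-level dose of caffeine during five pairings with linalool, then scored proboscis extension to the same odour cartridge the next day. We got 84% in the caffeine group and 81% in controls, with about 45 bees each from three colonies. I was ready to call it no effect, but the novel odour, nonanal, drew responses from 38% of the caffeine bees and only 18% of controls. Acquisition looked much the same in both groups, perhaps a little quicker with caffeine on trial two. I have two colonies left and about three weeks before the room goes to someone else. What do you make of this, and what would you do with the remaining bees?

Caffeine may be broadening generalisation or raising general responsiveness, but I'd treat that as a lead. Roughly 17 of 45 against 8 of 45 gives a Fisher's p near 0.06. You also can't rule out better memory, since controls at 81% leave little room for improvement. First check whether the nonanal difference appears in all three colonies, and compare how many bees responded to linalool alone.

I'd spend both remaining colonies on differential conditioning, with five rewarded linalool trials and five unrewarded trials of another odour, such as 1-hexanol, in pseudorandom order about ten minutes apart. Keep the caffeine dose, fix the reward volume and split each colony between treatments. Aim for 80 bees per group if you can, which gives about 80% power for the gap you saw.

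At 24 hours, test both odours, nonanal and a solvent blank, blind and in balanced order, then water and ascending sucrose concentrations. Extra responses to blank, water or weak sucrose suggest general responsiveness, while extra responses confined to the other odours suggest poorer specificity. Make nonanal your primary comparison, and load fresh cartridges, since reused ones fade and can pick up sucrose.

If memory strength matters more to you, use one or two pairings and test at 48 to 72 hours instead, piloting for about 50% in controls.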